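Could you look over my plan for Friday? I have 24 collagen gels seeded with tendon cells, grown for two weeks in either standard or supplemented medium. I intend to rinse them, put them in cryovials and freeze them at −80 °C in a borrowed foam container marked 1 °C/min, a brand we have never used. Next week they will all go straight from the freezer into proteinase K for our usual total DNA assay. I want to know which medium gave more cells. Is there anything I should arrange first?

Go ahead and freeze them as planned. An unfamiliar container needs its cooling measured when cells must recover afterwards, since overly fast freezing can impair growth and secretion despite good early viability. Your gels go directly into a digest, so no cell needs to survive, and the cooling rate will not change how much DNA they contain.

Rinse and drain both groups alike, freeze them together and digest them completely. Run your normal DNA standards and a cell-free gel blank, then compare DNA per gel between the two media.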